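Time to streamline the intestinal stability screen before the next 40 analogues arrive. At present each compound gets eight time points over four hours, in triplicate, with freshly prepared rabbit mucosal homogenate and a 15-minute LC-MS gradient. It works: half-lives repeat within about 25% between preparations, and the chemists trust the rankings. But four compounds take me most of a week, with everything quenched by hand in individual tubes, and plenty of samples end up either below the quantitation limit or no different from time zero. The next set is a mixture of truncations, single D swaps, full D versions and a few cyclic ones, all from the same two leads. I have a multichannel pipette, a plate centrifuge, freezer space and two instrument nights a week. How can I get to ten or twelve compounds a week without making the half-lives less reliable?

I'd move to 96-well plates, run six time points in duplicate and pool compounds in pairs after quenching. Twelve compounds then need 72 injections, or 18 hours on your existing gradient, leaving room across two nights for standards and controls.

- Make one pooled homogenate and store single-use aliquots at −80 °C, which removes variation between preparations. Check activity against fresh material and keep the protein concentration fixed.
- Match sampling to expected stability. Try 0, 5, 15, 30, 60 and 120 minutes for truncations and single swaps, and 0, 15, 60, 120, 180 and 240 for cyclics. Full D versions need only 0, 120 and 240, unless they have an uncapped terminal glycine. Glycine has no D form and may still be trimmed, so give those six points, planned around roughly twice the L form's half-life. This may not hold for your leads, so check one first.
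- Use the multichannel to transfer samples into three volumes of cold acidified acetonitrile, or your proven quench, containing internal standard. Spin at about 3,000 g for 15 minutes.
- Pair only compounds with distinct masses that can't form from one another. D swaps of one lead share a mass, and a truncation may be its partner's metabolite.

Include the parent lead on each plate to track drift. Repeat compounds with fewer than four quantifiable points on a decay curve, and report those that barely change as having half-lives over four hours.

Before the analogues arrive, rerun four known compounds, looking for the same ranking and agreement within your usual 25%. If pooling costs too much sensitivity, inject singly on a five to seven minute method.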